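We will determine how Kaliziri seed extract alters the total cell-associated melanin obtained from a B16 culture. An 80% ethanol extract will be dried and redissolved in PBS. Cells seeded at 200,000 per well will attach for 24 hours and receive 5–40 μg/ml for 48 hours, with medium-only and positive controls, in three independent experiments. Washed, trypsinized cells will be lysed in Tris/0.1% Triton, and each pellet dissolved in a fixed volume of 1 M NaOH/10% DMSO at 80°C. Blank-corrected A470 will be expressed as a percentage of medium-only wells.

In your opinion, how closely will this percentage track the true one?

The percentage should follow the true change in cell-associated melanin closely. Melanin stays in the pellet after mild Triton lysis, dissolves in hot NaOH/DMSO, and absorbs in proportion to its concentration. Because each whole pellet goes into the same volume, blank-corrected A470 reflects the amount per well. Washing and discarding the lysis supernatant also leave little of this dilute extract to contribute color.

The extract could stimulate proliferation, giving a higher reading with no increase in melanin per cell. That would matter if you were claiming that individual cells become more pigmented. Your stated quantity, however, is the total obtained from the culture, and melanin contributed by extra cells is properly part of that total. Dividing by cell number or protein would answer a different question.

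The straightforward reading therefore holds. Within ordinary pipetting and pellet-recovery scatter, a value of 150% means about one and a half times as much cell-associated melanin as in the medium-only wells.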